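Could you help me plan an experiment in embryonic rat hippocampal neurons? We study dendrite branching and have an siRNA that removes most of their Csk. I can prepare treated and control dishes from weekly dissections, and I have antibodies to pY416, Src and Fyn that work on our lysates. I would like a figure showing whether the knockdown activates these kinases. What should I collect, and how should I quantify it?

Collect the kinase associated with surface proteins as well as the lysate. Csk is recruited to the plasma membrane, and unaffected kinase deeper in the cell may leave total pY416 nearly flat despite local activation.

Treat intact, paired dishes with sulfo-NHS-biotin (0.5 mg/mL in PBS, 30 minutes, 4°C), then rinse twice with 50 mM glycine in PBS. Lyse on ice in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with protease and phosphatase inhibitors. Keeping SDS out is essential, since the kinases only reach the beads by accompanying biotinylated proteins.

Clear the lysate, set aside input, and mix the rest with streptavidin-Sepharose for an hour in the cold. Wash, boil in sample buffer, and blot fixed proportions of both fractions together.

For each dish, take pull-down pY416 over input pY416. Plot the knockdown-to-control fold change per dissection and test it against one. Show both signals separately, and probe pull-downs for Src and Fyn to assess recruitment.

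The evidence is limited to mouse cortical neurons, so run a pilot. Your inputs will reveal whether lysates alone would suffice.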